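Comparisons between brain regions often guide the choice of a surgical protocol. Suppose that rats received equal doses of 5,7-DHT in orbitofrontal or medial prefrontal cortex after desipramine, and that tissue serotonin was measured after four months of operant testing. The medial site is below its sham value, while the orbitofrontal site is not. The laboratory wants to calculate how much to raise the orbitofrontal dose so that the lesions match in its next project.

Such data can arise from two initially severe lesions. Both regions lose roughly 80–90% of their serotonin by three weeks, but cell bodies largely survive. Beyond three months, expect orbitofrontal levels near sham and only partial medial recovery. Late values therefore cannot calibrate the dose.

Keep it unchanged, and assay separate lesion and sham groups for each region when the critical task would begin. Use about 16 × (SD/difference)² + 1 rats per group to detect depletion (80% power, two-sided 0.05). Because the supporting evidence is limited, let these early measurements decide any adjustment.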